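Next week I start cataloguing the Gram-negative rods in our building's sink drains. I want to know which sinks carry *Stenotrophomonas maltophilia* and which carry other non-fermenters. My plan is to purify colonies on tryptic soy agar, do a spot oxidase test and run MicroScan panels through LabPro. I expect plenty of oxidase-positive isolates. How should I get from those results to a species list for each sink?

Each name will come from two sources: the reactions in the panel and an oxidase result that I supply. LabPro folds them into one biotype code. A positive from me is enough to make *S. maltophilia* come out as some other non-fermenter, sometimes with an impressive score. If I just copied the top names, I could mark a colonized sink as free of it.

This is known with sheep blood agar and LabPro 4.43, where some isolates read positive by OxiSticks and then negative by Bactident, probably a difference between the products. On my agar it is a risk to check, so I'll begin by putting known *S. maltophilia* isolates through my setup.

For the drain isolates, I'll take each positive that could be this species and derive its biotype twice, changing only oxidase. Looking up both costs me no panels. A switch to *S. maltophilia* tells me where to spend bench time, though it doesn't tell me which entry is true.

The bench step is what matters most, so I need to order a second oxidase product. I'll grow one fresh culture of each flagged isolate and test it with the old and new products together, with positive and negative controls. A colleague can code the tests so that I read them blind, each at its stated time. Both readings go in my notebook.

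If neither is positive, I'll suspect the conditions of my first test and use the negative biotype, treating 85% and up as high probability. If they disagree, the negative biotype's name stays provisional, and repeated disagreement points to product or lot. If both are positive, I may have a real reaction or a culture effect on both.

I'll send those last two groups for MALDI-TOF and fill in their sinks on the map once the names come back.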